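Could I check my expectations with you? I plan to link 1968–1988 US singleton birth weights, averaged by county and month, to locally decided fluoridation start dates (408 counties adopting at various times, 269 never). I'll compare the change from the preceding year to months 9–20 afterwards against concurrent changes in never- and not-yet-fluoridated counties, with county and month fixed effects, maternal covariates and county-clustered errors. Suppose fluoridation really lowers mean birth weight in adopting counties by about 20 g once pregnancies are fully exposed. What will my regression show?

The coefficient responds to any change in mean birth weight in adopting counties that is not shared by the comparison counties. Fixed effects remove stable county differences and common monthly shocks, so with no fluoride effect the estimate should sit near zero unless the groups were already diverging.

Such divergence is possible, since adopting counties might differ in urbanisation, income or prenatal care. However, the centres of the two windows are only about 21 months apart. Cancelling or doubling a 20 g effect would take a differential drift of roughly 11 g a year, consistently aligned with hundreds of different start dates. National mean birth weight rose by only a few grams a year in this period, and differences between county groups would probably be smaller still. A bias of a few grams is plausible, and pre-adoption coefficients would reveal a much larger drift.

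Dilution is the other candidate. Births in months 9–20 follow essentially fully exposed pregnancies, while those in the preceding year are unexposed. Incomplete water coverage would shrink an effect defined per exposed mother, but the stipulated 20 g is already the county mean change. Restricting comparisons to never- and not-yet-fluoridated counties also keeps already treated counties from contaminating the contrast.

The regression should therefore show a coefficient near −20 g, with a confidence interval that very probably excludes zero given this many counties. An event-time plot should be roughly flat before adoption, decline over the first nine months and settle about 20 g lower.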